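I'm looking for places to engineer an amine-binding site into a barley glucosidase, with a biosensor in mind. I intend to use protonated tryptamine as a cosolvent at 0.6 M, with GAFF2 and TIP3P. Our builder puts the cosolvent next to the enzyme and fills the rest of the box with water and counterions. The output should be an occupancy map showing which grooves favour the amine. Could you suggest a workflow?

Your map needs an evenly mixed solution as its background, and the charge on tryptamine does not guarantee one. Protonated isoindoline, another aromatic cation, mixes unevenly at about 1 M in GAFF2/TIP3P when started as a layer around a protein, probably because its rings stack. For tryptamine at 0.6 M, that is a risk to test before changing any parameters.

First, leave out the enzyme. Distribute ordinary tryptamine cations and their counterions randomly through a small water box at 0.6 M, and run for about 20 ns at your production temperature.

Second, choose a consistent centre for the aromatic system and compute the centre-to-centre radial distribution function. Follow cluster sizes over time and measure the angles between ring planes. Brief encounters are normal. Long-lived parallel piles suggest stacking, whereas long-lived disordered clumps suggest other contacts.

Third, if there are no lasting clusters, leave the probe as it is. Just override your builder so that probes begin throughout the solvent.

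Fourth, if piles or clumps do last, try adding a repulsive Lennard-Jones dummy atom at the aromatic centre. Start with Rmin = 12 Å and ε = 0.0001 kcal/mol, writing 6 Å in Amber's Rmin/2 field. Keep it uncharged and switch off its interactions with every other atom type, so it acts only between probes. Isoindoline with these settings spreads evenly. To find out whether they work for tryptamine, repeat your water box with only the dummy added and compare the same measurements.

Fifth, run a pilot with the enzyme from a dispersed start. Examine the solvent far from the surface, where clusters missed by the small box may appear. If you added the dummy, also check whether it prevents probes from sharing the wider grooves.

Make the map with unmodified tryptamine if its bulk distribution is even. Otherwise, use the modified version once it passes both the matched comparison and the pilot.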